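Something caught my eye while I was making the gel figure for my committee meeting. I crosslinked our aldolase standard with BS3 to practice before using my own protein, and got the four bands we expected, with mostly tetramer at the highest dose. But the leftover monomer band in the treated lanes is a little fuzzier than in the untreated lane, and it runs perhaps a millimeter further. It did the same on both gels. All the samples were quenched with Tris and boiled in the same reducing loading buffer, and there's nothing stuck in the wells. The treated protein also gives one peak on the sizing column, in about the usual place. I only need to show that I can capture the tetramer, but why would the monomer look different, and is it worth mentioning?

The monomer looks different because it has reacted with BS3 too, just without becoming attached to another subunit. This is normal, and your experiment worked.

BS3 can join two lysines within the same chain, creating a loop that survives boiling and reduction. The looped chain cannot extend fully in SDS, so it usually runs a little faster. Other BS3 molecules attach at only one end, with the other end hydrolyzed or quenched by Tris, which alters charge and SDS binding. Each chain carries a different combination of these modifications, so the band spreads out. Your dimer, trimer and tetramer bands may be broad, or run away from their predicted sizes, for the same reason.

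Four bands ending in mostly tetramer are just what aldolase should give. The clear wells and single peak at the usual elution position also support crosslinking within existing tetramers, with little linking between them. There is no need to repeat anything for the meeting.

It deserves one sentence in the legend, such as, "The slight broadening and faster migration of the treated monomer are consistent with intramolecular crosslinking." Keep the untreated lane beside the dose series, label the bands by subunit number, and have the sizing trace on a backup slide.

When you move to your own protein, run a similar titration, perhaps from a 5-fold to a 100-fold molar excess for 30 minutes at room temperature in HEPES or phosphate. Dissolve the BS3 immediately before use because it hydrolyzes, and include aldolase as your positive control. If the same oligomer appears with the protein diluted fivefold at the same BS3 concentration, it is unlikely to come from chance collisions.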